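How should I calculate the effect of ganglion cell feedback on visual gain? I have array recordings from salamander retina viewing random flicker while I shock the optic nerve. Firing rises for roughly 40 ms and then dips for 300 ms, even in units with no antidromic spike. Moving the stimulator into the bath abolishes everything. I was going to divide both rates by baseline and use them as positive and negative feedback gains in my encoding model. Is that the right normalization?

Your rise and dip have very different time courses, and you have not tested either with a drug. They need not share a cause. Nerve stimulation may briefly change a cell's intrinsic excitability, even without an antidromic spike, and your bath control leaves that possibility intact. Your model could acquire a positive feedback loop that the retina lacks.

Establish the origin of each phase first.

1. In darkness, take units above 1 Hz and deliver 100–200 shocks at intervals of 1–1.5 seconds.
2. Bin at edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test rates against the 320 ms before the shock with a Bonferroni-corrected bootstrap over trials. Inspect raw latencies before calling the first bin antidromic.
3. Follow those units into 100 µM meclofenamic acid. This matters most. Typically the dip disappears, showing that the gap-junction blocker acted, while the rise persists. A persisting rise should not enter your model as coupling.
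4. Separately, use 100 µM picrotoxin and 1 µM strychnine. If the dip goes here too, it probably runs through coupled inhibitory amacrine cells.
5. Bring potassium to 13 mM in place of sodium. See whether excitation becomes more common while the antidromic fraction holds steady. Treat this as a hint, since network activity and unit selection also change.
6. At each delay during flicker, fit p = a + (b − a)/(1 + exp(−(x − c)/d)), where p is spike probability and x is the filtered stimulus. Leave both a and b free. Expect the rise mainly to lift a, meaning added nonspecific spikes, and the dip to lower b, meaning reduced gain. Your ratios would confuse these.

Give the rise its own additive term and leave its mechanism open. The drug evidence is slim, is not specific to units lacking antidromic spikes, and does not exclude partial blockade, excitatory transmission or efferents.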